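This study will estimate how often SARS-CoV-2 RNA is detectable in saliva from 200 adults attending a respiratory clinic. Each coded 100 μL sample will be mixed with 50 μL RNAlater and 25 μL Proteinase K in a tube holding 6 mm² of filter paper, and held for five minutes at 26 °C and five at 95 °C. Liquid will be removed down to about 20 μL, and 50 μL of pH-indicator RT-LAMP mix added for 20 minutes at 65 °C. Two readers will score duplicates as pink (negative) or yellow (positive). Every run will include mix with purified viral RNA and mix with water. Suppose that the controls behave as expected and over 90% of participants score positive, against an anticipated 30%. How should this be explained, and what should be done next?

The colour reports pH, so anything acidic entering the weakly buffered mix can imitate amplification. Neither of your controls contains the liquid carried over from sample preparation, so both could behave perfectly while the specimens mislead you.

Acidic saliva is one candidate. About 11 μL reaches each reaction, enough to turn some samples yellow. However, most saliva is near neutral, and explaining your result would require it to convert more than 85% of true negatives. That is unlikely on its own.

RNAlater is a much stronger candidate because it enters every tube. It makes up 50 of the initial 175 μL, so the unwashed 20 μL residue contains nearly 6 μL, about 8% of the final reaction. It is concentrated ammonium sulfate buffered at around pH 5. The reaction would receive roughly 0.3 M ammonium sulfate plus acidic buffer, enough to pull the indicator towards yellow and strongly inhibit the polymerase. Even infected participants' tubes may therefore be yellow without any amplification.

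The excess positives are most likely a chemical colour change from RNAlater carryover, and these results cannot provide a prevalence estimate. Confirm this by taking water and known-negative saliva through the whole procedure, noting the colour before incubation and including reactions without primers. I would expect yellowing immediately or independently of primers. Then remove the liquid completely, wash the paper twice, and verify that processed negatives stay pink while spiked saliva turns yellow only after incubation. Retest the participants with that protocol, checking a subset by RT-qPCR.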